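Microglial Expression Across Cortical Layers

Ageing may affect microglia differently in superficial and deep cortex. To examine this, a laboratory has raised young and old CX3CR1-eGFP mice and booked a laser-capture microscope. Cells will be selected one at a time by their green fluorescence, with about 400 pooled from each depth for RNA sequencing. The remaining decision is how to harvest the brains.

Native eGFP can guide capture without aldehyde fixation, provided the brain receives sucrose before it is frozen. Follow a 20-ml perfusion of phosphate-buffered saline with 20 ml of 20% sucrose, then immerse overnight in 30% sucrose, making both solutions in the same buffer. Bright microglia remain distinguishable after ethanol and xylene, and RNA integrity numbers can exceed 8 despite the soak. Untreated frozen tissue usually fluoresces poorly, while fixed tissue yields less and poorer RNA. Because support comes from a single laboratory, verify visibility and RNA integrity on a dried trial slide.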